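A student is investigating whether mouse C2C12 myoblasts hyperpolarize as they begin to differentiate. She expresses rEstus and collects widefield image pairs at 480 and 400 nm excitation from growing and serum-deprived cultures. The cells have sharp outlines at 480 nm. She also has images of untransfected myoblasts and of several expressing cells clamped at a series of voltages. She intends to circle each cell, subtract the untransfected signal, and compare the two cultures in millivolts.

**Question 1. Why could her analysis produce a voltage difference where none exists?**

A sharp outline at 480 nm says little about sensor inside the cell. Internal compartments can be almost invisible at that wavelength and bright at 400 nm, probably because they are acidic. Circling the cell counts their voltage-insensitive light, lowering F480/F400 and mimicking depolarization. An extra fifth in F400 can move a reading near −50 mV upward by about 15 mV. If differentiation alters the internal pool, it will seem to alter voltage. Untransfected myoblasts have no such pool to subtract, and calibrating on entire cells compensates only for its average size.

**Question 2. How should she get from images to millivolts?**

The decisive change is to measure only the plasma membrane. After dropping roughly the first second of illumination to let photoswitching settle, she should trace a strip matching the visible edge in each 480 nm image. She then views it on the 400 nm partner and removes portions that meet internal spots or lack clear surface labeling.

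The surviving pixels serve for both channels in R = (mean F480 − background480)/(mean F400 − background400). The second background needs extra care because F400 is faint and overlaps autofluorescence.

Her clamped cells must share this selection rule, the optics and the buffered bath pH. Fitting them to R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)] supplies the constants for V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Ratios approaching either plateau should not be trusted.

**Question 3. How can she tell whether this works in myoblasts?**

Support for the region choice is qualitative and comes from rEstus in HEK293T cells, so she must inspect both channels herself. She should try several strip widths, going thinner if interior pixels reduce R, and confirm that single-cell calibrations nearly overlap. Finally, 1 µM gramicidin should bring both cultures close to 0 mV. Any cell reading strongly positive deserves another look for internal 400 nm fluorescence.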